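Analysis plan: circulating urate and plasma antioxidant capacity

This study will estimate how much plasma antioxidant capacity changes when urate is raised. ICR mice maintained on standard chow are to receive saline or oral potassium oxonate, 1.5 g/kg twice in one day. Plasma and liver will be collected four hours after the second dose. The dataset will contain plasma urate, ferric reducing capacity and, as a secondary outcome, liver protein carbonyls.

Add an inosine plus oxonate arm, and confirm a urate increase before attributing any outcome to urate. Oxonate alone, on the proposed schedule, does not detectably elevate plasma urate in these mice at four hours. The original comparison would therefore lack the exposure it is meant to study.

**Pilot.** Because laboratories obtain different results, saline and oxonate alone will first be compared locally, with identical feeding and handling, about one, two, four and eight hours after the second dose. This will establish whether and when urate increases, but cannot identify a cause. The rise that accompanies kidney injury in Kunming mice after seven oral days will not be assumed to transfer.

**Treatment.** Unless the pilot supports oxonate alone, animals will be randomized to saline, oxonate, inosine, or both. Each compound will be given at 1.5 g/kg per dose, freshly suspended in saline, in a total volume of 5 mL/kg. Collection will stay at four hours, as the elevation from one day of combined dosing fades over one to three days.

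**Samples.** Plasma for urate will go straight into ice-cold 5% perchloric acid and be assayed within 24 hours, a serviceable procedure with no demonstrated advantage over others. A separate aliquot will be used for reducing capacity.

**Exposure.** Urate differences will be reported first, with confidence intervals. The combination is expected to reach approximately 120 µM, the lower limit of the human normal range, and will not be described as equivalent to human hyperuricemia.

**Outcomes.** The primary contrast will be reducing capacity in the combination arm versus oxonate alone. Inosine versus saline will be examined for effects of inosine itself. This regimen does not increase tissue urate, so liver urate will be measured before carbonyls are interpreted.

**Decision rule.** If the pilot shows an adequate increase, the study will use oxonate alone, moving collection into the relevant window if the increase is brief. Otherwise, the four-arm design will proceed after a small confirmation of the combination.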